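When can two different treatments look alike?

T cell receptors are ranked by how much of an activation marker they induce. Because the marker builds towards a ceiling, a weak receptor can draw level with a strong one overnight. A reading at four hours still separates them.

Dog stem cell cultures yield blood progenitors around day seven, but can lose them by day nine. A harvest on the later, human schedule misses them, however good the culture was. The reason for this timing is unknown, so the cases share only a pattern: the informative period ends before the customary reading.

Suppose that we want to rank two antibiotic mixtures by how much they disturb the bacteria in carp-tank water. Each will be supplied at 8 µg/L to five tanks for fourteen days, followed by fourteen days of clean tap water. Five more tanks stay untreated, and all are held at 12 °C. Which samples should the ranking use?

| Earlier cases | Carp tanks |
|---|---|
| Strong and weak receptors | The two mixtures |
| Short-lived progenitors | The shift in the water |
| Human harvest schedule | Persistence expected from host microbiomes |

Late samples could make both mixtures seem equally harmless. Unlike the receptors, they would converge by losing their effects, probably as exchange removes drugs and bacteria.

Water can become control-like within a week of washout, even with the fish's skin still altered. However, a low dose can take two weeks to show, so earlier isn't always better. Base the ranking on day 14, before switching supplies. Calculate each tank's Bray–Curtis distance from that day's controls at equal read depth, using control-to-control distances as the background. Count washout water as disturbed only if it still exceeds its own day's background.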